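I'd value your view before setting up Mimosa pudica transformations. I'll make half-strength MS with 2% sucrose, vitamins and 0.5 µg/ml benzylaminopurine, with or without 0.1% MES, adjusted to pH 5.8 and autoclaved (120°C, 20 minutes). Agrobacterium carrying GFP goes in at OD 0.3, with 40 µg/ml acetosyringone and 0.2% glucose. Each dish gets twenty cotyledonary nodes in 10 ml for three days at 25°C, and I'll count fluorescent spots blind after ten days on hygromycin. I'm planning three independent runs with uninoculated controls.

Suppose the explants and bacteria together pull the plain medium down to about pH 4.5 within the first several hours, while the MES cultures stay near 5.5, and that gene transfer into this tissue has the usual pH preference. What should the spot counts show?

Let's follow the T-DNA from bacterium to spot. Acetosyringone and glucose first induce the virulence genes, and transfer generally works best around pH 5.3 to 5.8. Induction and delivery take many hours, so the plain cultures leave that window before much DNA has moved. Acidity helps induction, but 4.5 overshoots, leaving more T-DNA behind in the bacteria.

Could autoclaving create the difference instead? It may lower unbuffered medium by roughly a few tenths of a unit, which still leaves us near the optimum. That is small beside a full unit's gap lasting most of three days, and we can check it by measuring a cooled aliquot.

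Once delivered, much T-DNA is expressed briefly and lost. Ten days on hygromycin enriches for integration, and both groups face the same losses. Could acid simply hide the GFP? Cells regulate their cytoplasmic pH, and we count long after both groups have moved to the same medium, so quenching won't explain a difference.

We should see more fluorescent spots per explant with MES, and probably more explants with any spots. Plain medium should give fewer, though not necessarily none, and uninoculated controls should show no true GFP foci.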